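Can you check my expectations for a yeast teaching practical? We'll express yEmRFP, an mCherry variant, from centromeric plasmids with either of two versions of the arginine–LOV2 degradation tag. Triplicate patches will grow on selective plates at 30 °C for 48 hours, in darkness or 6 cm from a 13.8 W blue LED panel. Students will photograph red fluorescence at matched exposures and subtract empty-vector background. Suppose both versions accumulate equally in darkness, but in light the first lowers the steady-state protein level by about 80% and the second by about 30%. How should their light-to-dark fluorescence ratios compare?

Blue light loosens the LOV2 fold and makes the N-terminal arginine degron more accessible, so the whole fusion is degraded faster. For comparable patches and unsaturated images, background-subtracted red fluorescence roughly follows the amount of protein remaining.

Two days under the panel could conceivably bleach the reporter as well. However, mCherry absorbs blue light weakly, the panel is far less intense than microscope illumination, and growing cells keep making new protein. Any modest bleaching would affect both versions and would not close a gap this large.

Expect a light-to-dark ratio of about 0.2 for the first version and about 0.7 for the second, a difference of roughly 3.5-fold. The dark patches should look alike, while in light the first should be much dimmer and the second only moderately so. The measured ratios may run somewhat lower because some rapidly degraded protein never has time to mature, but students should readily identify the first tag as the more effective light switch.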